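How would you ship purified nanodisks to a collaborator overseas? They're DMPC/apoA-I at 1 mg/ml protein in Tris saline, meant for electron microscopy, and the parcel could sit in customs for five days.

I'd ship them liquid at 2 to 8 °C, where they should comfortably last a couple of weeks. Freezing or cycling through DMPC's transition near 24 °C can encourage fusion.

1. Run size exclusion shortly beforehand, filter at 0.22 µm, and nearly fill small screw-cap tubes.
2. Use a shipper rated for at least seven days, with a temperature logger, keeping tubes away from frozen packs.
3. Send on Monday with a courier that can refrigerate during holds. Declare the protein's source and confirm import paperwork first.
4. Include your trace, keep a reference aliquot, and have them spin and check by negative stain on arrival.

For longer delays, snap-freeze with 10% sucrose and use replenished dry ice. Test a thaw first, and have them remove the sucrose before making grids.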